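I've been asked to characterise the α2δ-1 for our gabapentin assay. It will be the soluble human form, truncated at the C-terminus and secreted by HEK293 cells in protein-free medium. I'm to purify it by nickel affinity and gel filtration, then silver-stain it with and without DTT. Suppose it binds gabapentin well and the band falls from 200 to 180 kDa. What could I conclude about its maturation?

Serum proteins posing as my band would be the obvious worry, but this medium contains none. The weaker link is that I'd be accepting an explanation because a number matches it. A match only counts if the alternative predicts something different, and a gel position isn't a weighing.

My alternatives are cut and uncut α2δ-1. The cut form should run lower on losing δ, but this construct runs about 20 kDa lower even when mostly uncut, and the reason is unknown. Uncut protein binds gabapentin too. I could easily credit the mature subunit with the precursor's binding.

I could therefore report only the two apparent sizes, stating that they don't establish processing and that the material is probably mostly uncleaved, pending direct tests. To go further, I need to know whether the reduced main species still has its tail and all its mass. I'll probe both conditions with anti-δ, then compare desalted samples by MALDI-TOF with and without overnight reduction in 10 mM DTT at 4 °C. If δ stays in the large band and the masses agree to about 0.1 kDa, I'll write "predominantly single-chain".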